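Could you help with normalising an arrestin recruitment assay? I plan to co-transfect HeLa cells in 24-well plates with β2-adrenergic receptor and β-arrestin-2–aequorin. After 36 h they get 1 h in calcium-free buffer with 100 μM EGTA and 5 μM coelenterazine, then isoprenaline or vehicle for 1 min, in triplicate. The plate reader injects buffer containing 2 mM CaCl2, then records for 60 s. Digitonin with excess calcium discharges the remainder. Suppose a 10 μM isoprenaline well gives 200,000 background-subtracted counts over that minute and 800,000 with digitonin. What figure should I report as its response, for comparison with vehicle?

Let's start with what the light measures. When we restore calcium to depleted cells, it enters and briefly reaches much higher concentrations just beneath the plasma membrane than in the bulk cytosol. Arrestin recruited to the receptor carries aequorin into that zone, so more of it fires. Each molecule effectively fires once, which lets us correct for cell number, expression and loading by dividing by the total light available.

Does that normalisation carry over to our fusion? Standard aequorin calibration was built on protein in solution and then applied to probes in a single compartment. Converting light to calcium concentration assumes that every molecule sees about the same calcium. Ours is split between membrane and cytosol, so we shouldn't make that conversion. Calculating the fraction consumed, however, only requires that we count the whole active pool. Digitonin and excess calcium reach both populations, and any probe that leaks out stays in the well. Recharging with coelenterazine takes tens of minutes or longer, so it adds little during the read.

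We might also worry about light missed during injection. To hide recruitment, most of the extra emission would have to occur in that gap, roughly a second or two. Here calcium must enter intact cells through channels, giving a response that develops over seconds and decays over tens of seconds. We may clip the leading edge, but a 60 s integral should retain most of the difference.

So we divide 200,000 by the total, 200,000 plus 800,000, and report 0.20, or 20% of total aequorin light emitted in the first minute. We calculate the same percentage for each vehicle well using its own total. Vehicle will also give light on calcium addition, so our evidence of recruitment is the difference or fold increase over that value.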